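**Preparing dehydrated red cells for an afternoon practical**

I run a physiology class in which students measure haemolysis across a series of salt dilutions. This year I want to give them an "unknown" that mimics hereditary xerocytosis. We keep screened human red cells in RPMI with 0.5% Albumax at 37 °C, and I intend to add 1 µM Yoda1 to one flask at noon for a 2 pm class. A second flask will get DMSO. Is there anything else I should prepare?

**Best answer**

Dose much earlier, or your students will probably draw the same curve twice. In RPMI/Albumax, 1 µM Yoda1 needs about 6 hours to dehydrate cells detectably, and the curves overlap for roughly the first 3. The familiar 30-minute response belongs to saline with 2 mM calcium. RPMI has only 0.42 mM, which probably slows potassium loss through the Gardos channel.

That timing has little replication, so rehearse beforehand:

1. Sample both flasks at 0.5, 3, 6 and 24 hours.
2. As a positive control, give washed cells the same dose, or DMSO, for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4.
3. Add 10 µL of suspension to 250 µL of each dilution, wait 5 minutes, spin, and read the supernatant at 415 nm.
4. Fit sigmoids and compare the tonicities giving half-maximal lysis. Dehydration lowers this value.

If the 24-hour pair separates clearly, dose the day before class. Otherwise, hand out the saline preparation.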